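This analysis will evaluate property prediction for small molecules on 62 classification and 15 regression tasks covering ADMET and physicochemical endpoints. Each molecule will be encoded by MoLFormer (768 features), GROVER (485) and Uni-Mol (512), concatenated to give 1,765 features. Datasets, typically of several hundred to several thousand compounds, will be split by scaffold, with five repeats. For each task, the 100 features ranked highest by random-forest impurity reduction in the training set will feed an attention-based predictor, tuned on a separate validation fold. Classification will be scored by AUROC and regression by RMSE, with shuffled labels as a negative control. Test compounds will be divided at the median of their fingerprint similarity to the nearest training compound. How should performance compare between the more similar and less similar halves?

Performance should be better in the more similar half, with higher AUROC and lower RMSE on most tasks. The less similar half should generally still beat the shuffled-label control, which should give an AUROC near 0.5 and an RMSE near or above that from predicting the training mean.

Related structures tend to have related properties, so predictions are more reliable near the training compounds. Scaffold splitting leaves a range of similarities, because molecules with different scaffolds can still share most of their substructures. The gap should be larger for endpoints that depend on particular chemotypes, such as enzyme inhibition, and smaller for broadly additive properties such as lipophilicity.

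Keeping only 100 of 1,765 features could discard useful information, but to erase this pattern it would have to remove most of the link between structure and prediction. That is unlikely, since embedding features are strongly correlated and those retained are chosen for relevance to the endpoint. Both halves use the same features, selected on training data alone, and similarity is measured separately with fingerprints, so selection cannot change which half a compound belongs to.

We will calculate the difference between halves within each repeat and summarise it across tasks, expecting occasional reversals in small test sets through sampling noise. A consistent advantage for the more similar half will be read as the ordinary loss of accuracy with distance from the training chemistry.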